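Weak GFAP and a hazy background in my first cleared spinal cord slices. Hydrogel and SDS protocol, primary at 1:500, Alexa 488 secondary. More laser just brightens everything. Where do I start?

Start by swapping to an Alexa 647 secondary. Fixed spinal cord autofluoresces strongly in green, and more laser amplifies that along with your signal.

1. Image an unstained cleared slice at the same settings. If it's equally hazy, that confirms autofluorescence.
2. Run a secondary-only slice. If it's hazier, use a cross-adsorbed secondary, block in 5% serum and wash longer.
3. Remove residual SDS, which impairs binding, with two days of warm PBS and 0.1% Triton, changed often.
4. If GFAP fades with depth, try 1:200 for three to five days, with equally long in secondary.

If the white matter looks milky, index match overnight in fresh medium before clearing any longer. Should GFAP stay weak, check the antibody on an ordinary thin section. If that works, try less SDS time, since overclearing may damage epitopes. This varies between labs and tissues, so compare labeling depth after one, two and three days.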